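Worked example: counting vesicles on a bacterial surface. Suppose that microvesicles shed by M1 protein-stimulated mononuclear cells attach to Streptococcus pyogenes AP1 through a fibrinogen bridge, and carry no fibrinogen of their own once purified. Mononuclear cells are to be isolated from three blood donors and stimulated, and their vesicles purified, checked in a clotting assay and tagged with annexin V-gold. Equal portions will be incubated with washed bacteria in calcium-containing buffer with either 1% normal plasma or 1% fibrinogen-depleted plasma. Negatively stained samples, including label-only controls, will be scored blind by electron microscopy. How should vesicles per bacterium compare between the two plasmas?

The vesicles come only from mononuclear cells, whereas blood also contains vesicles from platelets, red cells and neutrophils. Could those compete for the bacterial surface, so that purification exaggerates attachment? To upset this comparison, competitors would have to be present in the tubes and either use up the fibrinogen or cover most of the binding sites.

Their main source here is the 1% plasma. Normal plasma contains roughly 2–4 mg/mL fibrinogen, so the diluted mixture has about 20–40 µg/mL, or around 5 × 10¹³ molecules per mL. Even a generous rough allowance of 10¹⁰ vesicles per mL of plasma leaves only 10⁸ after dilution. Fibrinogen is in enormous excess, and such dilute vesicles are unlikely to mask bacteria densely coated with M1 protein. Competition might affect the counts in whole blood, but it should not change which of these two plasmas supports attachment.

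In normal plasma, fibrinogen will bind M1 protein on AP1 and provide the bridge to the vesicles. In depleted plasma, that bridge is largely missing, because neither the washed bacteria nor the purified vesicles supply it. Annexin V binds vesicle phosphatidylserine in the presence of calcium, independently of fibrinogen, so attached vesicles should be equally detectable in both conditions. The label-only controls establish how much gold appears without added vesicles, and blind scoring keeps the counting criteria consistent.

**There should be substantially more gold-labelled vesicles per bacterium in normal plasma than in fibrinogen-depleted plasma.** Counts in depleted plasma should fall towards background, with a few remaining through residual fibrinogen or chance contact on the grid. The absolute numbers may vary among the three donors, but the direction should be the same for each.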